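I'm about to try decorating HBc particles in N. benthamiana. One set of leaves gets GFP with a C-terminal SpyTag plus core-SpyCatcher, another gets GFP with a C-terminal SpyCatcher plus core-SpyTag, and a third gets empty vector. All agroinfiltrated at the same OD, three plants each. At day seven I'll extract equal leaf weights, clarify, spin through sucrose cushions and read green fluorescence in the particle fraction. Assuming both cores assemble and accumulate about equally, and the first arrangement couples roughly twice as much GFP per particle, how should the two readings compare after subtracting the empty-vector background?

I need fluorescence in the pellet or interface to track coupled GFP, so I'll check what else could affect it. The fusion partners differ, but both sit at GFP's C-terminus, which generally tolerates additions, and isopeptide formation leaves the chromophore alone. Crowding on the particle could permit energy transfer between GFPs, but that mainly depolarizes emission, and the barrels keep the chromophores too far apart for strong quenching. I see no reason for the twofold brightness loss needed to erase the difference.

Could uncoupled GFP come through the sucrose? At roughly 30 to 40 kDa, it sediments far more slowly than a particle of several megadaltons. Empty vector won't correct for carryover or aggregates, but these would have to rival the particle signal to change the comparison, which is unlikely with a cleanly collected fraction.

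Leaf pigments can add background and absorb light, but equal leaf weights and identical handling should make those effects similar. Sucrose itself is benign to GFP in a buffer near neutral pH.

With comparable particle recovery, I expect GFP-SpyTag plus core-SpyCatcher to give roughly twice the background-subtracted fluorescence of GFP-SpyCatcher plus core-SpyTag.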